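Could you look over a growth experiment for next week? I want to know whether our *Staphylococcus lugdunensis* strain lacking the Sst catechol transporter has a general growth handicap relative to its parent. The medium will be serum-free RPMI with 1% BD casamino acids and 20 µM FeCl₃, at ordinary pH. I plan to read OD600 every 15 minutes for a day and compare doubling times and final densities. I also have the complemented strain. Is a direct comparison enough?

Yes, compare them directly. RPMI with casamino acids causes trouble when it is used, without added iron, as a ligand-free baseline. Siderophore-null staphylococci such as yours then obtain iron through Sst, so the parent grows while the mutant often fails and looks generally unfit. Your medium contains 20 µM FeCl₃, however, and added iron restores the mutant's growth. Whatever carries the background iron, these cultures do not depend on it. Casamino acids are fine here, and you have no reason to add serum.

1. Start overnight cultures from at least three separate colonies of each strain, including the complemented one, in the medium you described.

2. Wash the cells and dilute them into fresh medium at the same starting OD, such as 0.01. Use one batch of medium throughout.

3. Give each culture three wells, spread the strains across the plate, and include uninoculated blanks. Fill the outer wells with sterile water to limit evaporation.

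4. Incubate at 37 °C with shaking and take your readings as planned.

5. Subtract the blanks and plot the natural logarithm of OD against time. Fit the straight portion of each curve, using the same OD window for all strains. The doubling time is ln 2 divided by the slope.

6. Average the wells from each starting culture, and treat the independent cultures as your replicates. Repeat on another day, then report the differences in doubling time and final OD with confidence intervals.

If the mutant matches the parent closely, report no general handicap in iron-replete medium. If it lags and complementation restores it, attribute that cost to the deletion. If the complemented strain lags too, look for a second mutation or rebuild the mutant.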